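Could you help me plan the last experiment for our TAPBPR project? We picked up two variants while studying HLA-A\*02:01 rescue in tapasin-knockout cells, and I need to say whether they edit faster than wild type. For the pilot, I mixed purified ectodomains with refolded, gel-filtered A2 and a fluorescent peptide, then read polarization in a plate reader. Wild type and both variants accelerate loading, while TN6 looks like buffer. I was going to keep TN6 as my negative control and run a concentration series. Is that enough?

Yes, that design will answer your question. TN6 is misleading when it is overexpressed in cells with its native transmembrane region and tail, because it still brings A2 to the surface, most likely by chaperoning newly made molecules. That readout needs a surface-reaching anchor before it says much about editing. Your wells contain only soluble TAPBPR acting on already folded A2, so that route is absent and TN6 is a suitable control.

I would run it as follows.

1. Check that all four ectodomains are free of aggregates, and measure their concentrations in the same way. Concentration errors carry straight into your comparison.
2. Use one batch of A2 with a moderately stable placeholder peptide. It should exchange very little by itself while remaining replaceable when TAPBPR is present.
3. Prepare a dilution series of wild type and each variant, with matching TN6 wells. Hold A2, fluorescent peptide, buffer and temperature constant. Include wells without TAPBPR for spontaneous exchange and wells with peptide alone for the free signal.
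4. Start the reactions consistently and read immediately, continuing until the catalyzed curves level off. If much of the rise precedes your first reading, use less TAPBPR.
5. Fit each rising curve to P(t) = P0 + A × (1 − exp(−kt)), where P0 is the starting polarization, A is the amplitude and k is the apparent rate. Do not force a fit to flat control traces.
6. Plot k against TAPBPR concentration and fit the linear range. Divide each variant's slope by the wild-type slope to obtain its relative exchange activity.
7. Repeat with independent preparations to estimate the uncertainty.

If a ratio is reproducibly above one and TN6 stays close to buffer, you can report faster exchange for that variant with this allotype and peptide pair.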